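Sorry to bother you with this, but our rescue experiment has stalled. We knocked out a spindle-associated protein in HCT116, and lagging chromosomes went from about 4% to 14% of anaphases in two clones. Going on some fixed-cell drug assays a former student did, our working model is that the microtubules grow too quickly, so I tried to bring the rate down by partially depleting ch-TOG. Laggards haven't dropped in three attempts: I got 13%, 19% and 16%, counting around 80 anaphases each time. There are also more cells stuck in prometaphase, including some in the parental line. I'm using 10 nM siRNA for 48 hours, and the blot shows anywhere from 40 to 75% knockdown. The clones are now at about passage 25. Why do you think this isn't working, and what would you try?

My best guess is that the ch-TOG depletion is adding spindle defects of its own, given the prometaphase arrest in parental cells. However, the fixed-cell assays don't establish that growth is too fast, so there may be nothing for it to correct. If they scored taxol-rescued monoaster asymmetry, losing an assembly promoter can give that too, and lowering ch-TOG could then make things worse. This may not hold in HCT116, so check it in step 1. Your three results are indistinguishable from 14% at 80 anaphases each, and a modest rescue could be hidden.

1. Measure EB3 comet speeds in parental cells and both clones before another rescue, using about 20 monopolar cells each after three hours in 5 µM STLC. Also compare spindle regrowth after an hour on ice, including time zero. Slower recovery would suggest that your protein supports assembly.
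2. If the clones' comets are faster, try 0.2 to 0.5 nM taxol for 24 hours, which is easier to control than siRNA. Alternatively, titrate the siRNA from 0.5 to 5 nM. Choose a dose that restores parental speed without raising the mitotic index.
3. Score at least 200 anaphases per condition in each of three repeats, blind, with a centromere stain to exclude acentric fragments.
4. Thaw early-passage clones and re-express the protein. If laggards persist, suspect clonal changes such as tetraploidy, and check DNA content and centrosome number.

If speeds are normal, or correcting them leaves the laggards, test for overly stable kinetochore attachments using a monastrol washout and mild Kif2b or MCAK overexpression. Either result would be useful progress on the mechanism.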